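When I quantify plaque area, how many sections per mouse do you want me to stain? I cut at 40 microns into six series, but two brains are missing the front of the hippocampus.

Stain one full series per mouse. That gives you a section every 240 microns, usually about 10 to 12 through the hippocampus. Quantify about six at matched atlas levels, which is generally enough for percent plaque area because mice differ more than sections do.

For the two incomplete brains, find the first intact level in the atlas before you stain:

- If only one or two sections in the series are missing, start every mouse at that level. A range of roughly 1.8 to 3.2 mm behind bregma would still give you six sections.
- If much of the dorsal hippocampus is gone, use the full range for the other mice and leave those two out of the main hippocampal comparison. Include them in a second analysis of the shared posterior levels, and in the cortex analysis wherever levels match.

Avoid simply averaging whatever remains, since plaque load varies from front to back. If plaques are sparse, as in young mice, add a second evenly spaced series (1 and 4, for example) for everyone.

Stain everything together, or balance groups across batches, and keep imaging settings and threshold fixed. Working blind, divide summed plaque area by summed region area to get one value per mouse. Keep the spare series in cryoprotectant at -20 °C, so a torn section can be replaced by its neighbor.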